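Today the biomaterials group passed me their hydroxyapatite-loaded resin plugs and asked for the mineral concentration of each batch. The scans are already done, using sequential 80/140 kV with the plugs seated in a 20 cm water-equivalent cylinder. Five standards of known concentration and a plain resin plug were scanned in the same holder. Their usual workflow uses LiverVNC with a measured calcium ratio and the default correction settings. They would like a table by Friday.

Is there any reason to change their workflow? The thing to consider is that LiverVNC reads the entered ratio as a head-sized iodine value and shifts it according to object size. For calcium in something as big as an abdomen, that shift is excessive. I would then need two phantom sizes to establish its direction, since sequential ratios can go up with diameter while split-filter ratios go down. I would expect leftover calcium and a shortfall near 20% from sequential data, and possibly values pinned at the top or bottom of the scale from split-filter data.

These plugs, though, were scanned sequentially in a 20 cm cylinder. That is already head size, so the correction has almost nothing to adjust. The standards sat in the same holder, which means their ratio belongs to the right size too. I can use the usual workflow and the scans I have.

First I will draw regions inside each standard, clear of the edges, and record the means at both energies. I will plot 80 kV HU against 140 kV HU and enter the fitted slope as the ratio, leaving the correction as it is.

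Next I will set fat and resin as the basis materials and run the decomposition. I will fit the standards' enhancement HU against their known concentrations, then use that line to convert each test plug's enhancement, checking that it lies within the calibrated range.

For the ordinary quality check, I will compare the standards' virtual non-contrast values with the plain plug, since resin has its own attenuation. An upward drift with concentration would mean my ratio is too high, and a downward drift would mean it is too low.

Finally I will tabulate each batch's mean and standard deviation, note the holder diameter and settings, and send it off.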